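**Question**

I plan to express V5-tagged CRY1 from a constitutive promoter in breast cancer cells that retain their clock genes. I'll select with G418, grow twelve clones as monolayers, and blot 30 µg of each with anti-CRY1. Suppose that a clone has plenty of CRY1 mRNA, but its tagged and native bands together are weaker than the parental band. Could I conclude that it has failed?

**Best answer**

You would be letting one expected property veto a candidate before testing what it does. When some true cases lack that property, they are all rejected together, and the remaining ones make the expectation look universal. People studying membrane complexes meet this when they insist that two proteins each pull the other out of an extract. Real partners often manage it in only one direction, possibly because a tag is buried or the complex separates.

Your veto is "more protein", and CRY1 has a way to escape it. It represses its own gene and those of the PER proteins that shield it from degradation. That is probably why an active clone can look depleted, although the evidence is limited. You could be discarding just what you wanted.

So no. Total CRY1 can sit below parental even with over tenfold more mRNA and stronger target repression. Don't demand an increase, even in a first pass. Confirm full-length protein with anti-V5, accepting faint bands, then measure DBP mRNA against parental and empty-vector cells. Reject a clone only if the tagged protein is missing or DBP doesn't reproducibly fall.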